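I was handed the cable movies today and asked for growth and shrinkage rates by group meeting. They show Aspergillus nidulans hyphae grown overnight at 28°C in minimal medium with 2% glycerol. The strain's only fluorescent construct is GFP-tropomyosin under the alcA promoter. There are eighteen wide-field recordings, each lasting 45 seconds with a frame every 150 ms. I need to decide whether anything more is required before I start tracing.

Seeing alcA and glycerol together makes me check the marker. When that promoter drives Lifeact, glycerol gives enough protein to stabilize actin, and cables elongate about six times too slowly. For such a strain I would want new movies in 2% threonine plus 0.01% glucose, which lowers expression.

This strain carries only GFP-tropomyosin, though. Glycerol puts that marker at about the native level, and there is no Lifeact present to stabilize anything. The medium was the right choice. Moving to the threonine and glucose mixture would just leave me without clear cables to follow.

I will therefore analyze the recordings as they are. I will pick cables that remain in focus, separate their growing and shrinking phases, and divide each length change by its duration, which is the number of frame intervals multiplied by 0.15 s. I will also note each cable's length just before it disassembles. I expect lengths of a few micrometers and rates around half a micrometer per second. Tracing can begin this afternoon.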